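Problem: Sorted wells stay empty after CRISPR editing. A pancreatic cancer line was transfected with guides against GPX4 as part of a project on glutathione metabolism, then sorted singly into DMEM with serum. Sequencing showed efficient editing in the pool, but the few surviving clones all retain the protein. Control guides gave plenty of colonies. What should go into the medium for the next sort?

The usual remedy is ferroptosis protection, which falls short when the deleted gene is GCLC. Those cells die largely by apoptosis and are cloned in fresh 3 mM reduced glutathione plus 100 µM β-mercaptoethanol, since glutathione alone gives almost no colonies and its ethyl ester is unreliable.

Your target is GPX4, whose loss does cause ferroptosis, so the usual remedy is right. Add 10 µM vitamin E from sorting onward. Results vary between laboratories, so check that withdrawing it from a confirmed clone raises BODIPY C11 oxidation and kills the cells.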